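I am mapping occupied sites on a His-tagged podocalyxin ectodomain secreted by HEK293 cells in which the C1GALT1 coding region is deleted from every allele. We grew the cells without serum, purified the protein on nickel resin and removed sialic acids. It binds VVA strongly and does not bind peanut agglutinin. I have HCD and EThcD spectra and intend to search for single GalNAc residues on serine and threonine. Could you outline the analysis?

Your intended search suits these cells. Leftover core 1 is a concern when a line lacks only the chaperone COSMC, because the synthase gene survives and MS may find a little Gal-GalNAc that peanut agglutinin misses. Reports of that are inconsistent, so anyone using such a line should check by adding Hex1HexNAc1 to the search. You have deleted the synthase itself, which leaves no enzyme to supply residual activity.

Set HexNAc (+203.0794 Da) as a variable modification on serine and threonine. Raise the modification limit until every candidate site on a peptide can be filled, since podocalyxin has densely glycosylated stretches and a low limit would lose them. Your desialylated sample should not need sialyl-Tn in the search, which you can confirm from the absence of ions at m/z 274.092 and 292.103.

Filter the identifications at your usual false discovery rate. Then use the c and z ions in the EThcD spectra to place each GalNAc, and label a position ambiguous whenever the fragments cannot separate neighboring residues.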